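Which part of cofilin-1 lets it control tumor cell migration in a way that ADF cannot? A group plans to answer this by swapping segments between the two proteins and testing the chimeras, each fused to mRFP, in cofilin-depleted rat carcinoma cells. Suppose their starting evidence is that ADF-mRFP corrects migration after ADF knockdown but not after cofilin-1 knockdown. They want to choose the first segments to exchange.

The usual route is to align the proteins and swap the regions that differ most, but that assumes a functional difference the evidence has not established.

1. Mapping requires one parent protein that rescues and one that does not.
2. The supposed negative parent is ADF, but the measurement comes from ADF-mRFP at one dose.
3. Its self-rescue demonstrates competence only for ADF's own job. In rat tumor cells, this fusion can fail to replace cofilin-1 where untagged ADF succeeds, for reasons still unresolved.
4. A map built from tagged chimeras could therefore describe a difference between constructs that the untagged proteins do not show.

The negative parent must be verified first. Express resistant, untagged ADF beside the fusion in cofilin-depleted cells, with control, unrescued and cofilin-rescued groups. Compare abundance using an ADF antibody, and confirm that untagged ADF corrects its own knockdown.

If untagged ADF replaces cofilin-1, shelve the swaps, because at that dose there is no failure to map. Choose segments only if it fails despite adequate expression and self-rescue while cofilin-1 succeeds.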